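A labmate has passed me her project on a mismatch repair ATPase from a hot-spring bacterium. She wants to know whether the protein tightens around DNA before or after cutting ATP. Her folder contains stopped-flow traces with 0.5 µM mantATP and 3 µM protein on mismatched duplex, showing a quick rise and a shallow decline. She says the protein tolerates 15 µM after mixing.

It is tempting to call that decline a dimmer conformation, but it could be mantADP leaving. A sufficiently large loss from release would even turn a conformational rise upside down.

The number I need most is the diphosphate Kd on the protein-DNA complex. I will get it as koff/kon from binding kinetics, confirming koff by displacement with plain ADP, and do the same for deac-aminoADP. Occupancy is approximately [E]/([E] + Kd). Supposing Kd were 5 µM, her conditions would hold under 40% of the product, while 15 µM protein would hold 75%. A tighter product would do better still.

I will work at 15 µM with saturating duplex and whichever label is retained best, as long as its triphosphate is hydrolyzed and binding comfortably outruns the next step. Diphosphate alone should reach the same endpoint.

Agreement between a slow rise and quench-flow cleavage would not answer her question about order. For that I need the same fluorophore on ATPγS, shown to remain intact over the trace. A rise there would support movement before cutting, though fluorescence alone cannot identify it as tightening.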